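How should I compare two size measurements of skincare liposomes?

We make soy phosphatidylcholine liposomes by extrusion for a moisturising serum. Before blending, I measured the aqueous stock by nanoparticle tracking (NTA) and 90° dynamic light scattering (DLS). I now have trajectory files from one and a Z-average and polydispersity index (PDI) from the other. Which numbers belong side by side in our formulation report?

Best answer: Pair the Z-average with the NTA number mean, m = Σpᵢdᵢ, and the PDI with the relative variance, Σpᵢ(dᵢ − m)²/m². Here pᵢ is the share of liposomes of diameter dᵢ, estimated from your trajectories by iterative maximum likelihood.

Use those shares as they stand. Applying hollow-shell intensity weights sounds fairer to DLS, but expect a relative variance roughly 40% short of the PDI, with little gain in agreement on size. Your report could then call an uneven stock monodisperse. Show both instruments' values and label their weightings.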